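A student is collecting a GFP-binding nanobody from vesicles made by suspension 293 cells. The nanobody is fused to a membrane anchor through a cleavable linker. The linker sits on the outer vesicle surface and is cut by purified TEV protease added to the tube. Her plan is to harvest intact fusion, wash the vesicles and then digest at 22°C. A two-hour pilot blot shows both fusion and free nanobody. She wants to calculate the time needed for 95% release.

Go ahead with purification followed by digestion, and estimate the time from ordinary first-order kinetics.

Release after isolation fails when a self-cleaving cassette, such as NS3 between CD63 and its cargo, is enclosed within the vesicle. That reaction stalls by isolation, so those vesicles should be produced without asunaprevir. Here the site faces the buffer and receives fresh, active enzyme, so nothing depends on an enclosed protease resuming work.

Let U be the amount of uncut fusion. With constant enzyme activity and substrate well below Km, each site has the same chance of being cut per unit time, giving dU/dt = −kU. Integration gives U = U₀e^(−kt).

Each cut converts one fusion into one free nanobody. The blot fraction f = free / (free + fusion) therefore equals 1 − e^(−kt), assuming no initial cleavage and equal detection of both bands.

The pilot gives k = −ln(1 − f) / 2, in inverse hours. Setting f to 0.95 gives t = ln(20) / k, or about 3/k. Digest for that long at the pilot's enzyme concentration, confirm by blot, and pellet the vesicles to recover nanobody in the supernatant.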